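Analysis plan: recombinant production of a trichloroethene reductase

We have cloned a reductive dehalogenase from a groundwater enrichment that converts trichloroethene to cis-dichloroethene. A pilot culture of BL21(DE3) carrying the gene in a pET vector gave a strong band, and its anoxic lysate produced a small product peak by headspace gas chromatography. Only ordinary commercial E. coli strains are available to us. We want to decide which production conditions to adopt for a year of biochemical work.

The lead condition will be trc-driven expression in DH5α, which can yield several times the activity of the same construct in BL21(DE3). The pilot band cannot guide this choice, because protein lacking cobalamin or its two [4Fe-4S] clusters is inactive.

Each host will carry the trc construct with either pRSFDuet-btuCEDFB, for B12 uptake, or empty pRSFDuet. Although DH5α lacks T7 polymerase, this high-copy helper can roughly double its cobalt loading and activity. Background transcription is an unproven explanation, and the host preference rests on one enzyme, so all four combinations are needed.

Aerobic cultures in rich medium will receive 1 µM hydroxocobalamin at OD600 0.4–0.6. At 0.8–1.0, we will chill, purge with nitrogen, add iron and cysteine, and induce with 1 mM IPTG overnight at 15 °C. Subsequent handling will be anoxic.

The primary outcome will be product per amount of cells, assayed with titanium(III) citrate and methyl viologen. After purification, we will divide specific activity by occupancy, meaning moles of cobalt per mole of enzyme. A constant quotient would suggest that loading explains differences in specific activity.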